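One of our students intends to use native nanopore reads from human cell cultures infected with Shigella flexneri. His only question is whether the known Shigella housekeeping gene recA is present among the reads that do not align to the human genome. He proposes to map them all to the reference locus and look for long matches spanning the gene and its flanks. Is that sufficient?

He should map all the non-host reads as proposed. That pool causes trouble when it is assembled de novo, because leftover human repeats become false plasmids and the Shigella chromosome tangles with its largest plasmid. For that job, one first selects reads bearing bacterial Dam methylation.

Here nothing is being assembled. Long alignments through recA and its neighbouring sequence identify the locus directly, whatever else the pool contains, and a methylation filter could discard useful reads. If he finds those spanning matches, he should report the gene as present.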